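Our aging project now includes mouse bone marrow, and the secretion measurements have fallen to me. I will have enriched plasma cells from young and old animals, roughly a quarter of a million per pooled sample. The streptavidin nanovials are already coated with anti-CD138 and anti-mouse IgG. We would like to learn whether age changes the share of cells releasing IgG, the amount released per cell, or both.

These cells will be secreting from the moment I isolate them, and loading crowds them into the same liquid as every nanovial. I cannot count on ice to stop all release. Stray IgG would bind for good, and a sample richer in secretors would acquire more false positives, which could pass for an age effect. So the essential thing is to have soluble anti-mouse IgG present before cells and nanovials touch. It must be unconjugated, as biotin could attach it to the streptavidin.

My order of work will be this:

1. I will remove dead cells on a density gradient, wash, and chill 250,000 cells in 50 µL.
2. I will add 1.4 µg of blocker in 5 µL, giving about 25 µg/mL.
3. With the blocker still in, I will pipette the cells through 350,000 pelleted nanovials for 30 seconds on ice.
4. I will top up with 1 mL of cold medium lacking biotin and leave the tube on ice for an hour.
5. I will catch the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer. Any blocker that reached the warm stage would soak up my signal.
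6. I will flip the strainer, flush 2 mL into a buffer-precoated tube, and spin for five minutes at 300 × g and 4 °C.
7. I will resuspend in fresh warm medium, rotate at 10 rpm for 30 minutes at 37 °C, and stain on ice.

A longer incubation is tempting, but full nanovials would conceal any difference in output per cell.

The dose comes from human cultures and may not transfer, so I will first split one sample into blocked and unblocked halves. Surface IgM and IgA cells should dim in the IgG channel while the brightest events hold. I will also compare them, and the empty nanovials, with nanovials that never saw cells. Their 90th percentile can be my cutoff, remembering that a tenth of negatives will pass it.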